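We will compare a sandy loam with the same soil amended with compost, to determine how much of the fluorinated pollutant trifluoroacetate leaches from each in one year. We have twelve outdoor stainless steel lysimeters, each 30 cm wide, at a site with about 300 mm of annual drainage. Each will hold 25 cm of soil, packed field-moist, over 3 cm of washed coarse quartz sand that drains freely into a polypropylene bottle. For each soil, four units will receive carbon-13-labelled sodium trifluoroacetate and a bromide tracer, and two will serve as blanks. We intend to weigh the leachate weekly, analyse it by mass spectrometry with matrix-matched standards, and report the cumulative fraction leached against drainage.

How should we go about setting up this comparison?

Trifluoroacetate arrives in rain and may already be present in compost, so background could distort a comparison between these soils. However, the carbon-13 label separates the dose by mass, and the blanks reveal any natural isotope contribution or interference. Matrix-matched standards address the different ion suppression from compost leachate. Losses to the apparatus should be negligible, since the compound is a persistent, involatile anion at soil pH with little affinity for steel, quartz or polypropylene.

The next question is whether a year supplies enough water. At a volumetric water content of roughly 0.3 to 0.4, a 25 cm column holds 75 to 100 mm, so 300 mm of drainage replaces its water three or four times. A weakly sorbed anion should emerge well within that, even if compost doubles its travel time. Both soils may approach complete leaching, but that would be a valid answer. Each unit has an area of about 0.07 square metres and yields around 21 litres annually, and an average week represents less than a tenth of the stored water, so the curves can still resolve differences in timing.

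Free drainage through coarse sand requires the soil base to become nearly saturated before water leaves. This makes the columns wetter than a deep field profile and could delay breakthrough, but the additional storage is small beside the annual flow, and temporary oxygen shortage should not appreciably degrade trifluoroacetate. Compost may also change storage and evaporation. Plotting against measured drainage, with bromide alongside, separates those effects from chemical retention.

Flow along the walls or through cracks could exaggerate early leaching. Sandy loam packed field-moist shrinks little, however, and a 30 cm width limits the influence of the edge. Any bypass would appear as unusually early bromide, with four replicates exposing an aberrant unit.

None of these risks is likely to undermine the comparison, and confidence in the design is high. Go ahead as planned.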